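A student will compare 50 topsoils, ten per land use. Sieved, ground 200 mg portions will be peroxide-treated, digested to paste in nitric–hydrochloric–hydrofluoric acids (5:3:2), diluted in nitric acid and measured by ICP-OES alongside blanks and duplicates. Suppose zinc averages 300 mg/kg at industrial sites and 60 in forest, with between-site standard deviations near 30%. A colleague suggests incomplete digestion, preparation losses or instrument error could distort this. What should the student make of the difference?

I first want the size of the gap relative to its uncertainty. Standard deviations of 30% are about 90 and 18 mg/kg, so ten sites each give standard errors near 28 and 6. The difference is 240 mg/kg, with a rough 95% interval of 175–305.

Could incomplete digestion create that? Peroxide attacks organic matter and hydrofluoric acid opens silicates, so most zinc should dissolve. Resistant spinels may survive, but equal soils would only look fivefold different if forest recovery were a fifth of industrial recovery. That is implausible, and resistant industrial particles would actually narrow the gap.

I also consider preparation losses. Zinc is not appreciably volatile at these temperatures, and stopping at a paste helps it redissolve. Spattering and transfers might cost roughly several percent, with no reason to favour one land use.

As for the instrument, assuming a 50 mL final volume, the solutions contain about 0.24 and 1.2 mg/L, comfortably measurable by ICP-OES. Even opposing errors of 20% would leave more than a threefold contrast. The blanks and duplicates would expose serious contamination or poor repeatability.

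I would accept the difference as real: these industrial topsoils hold about five times as much zinc as the forest soils. A certified reference soil would document absolute accuracy, but the contrast does not depend on it. The enrichment is consistent with industrial contamination, though concentrations alone do not identify its source.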